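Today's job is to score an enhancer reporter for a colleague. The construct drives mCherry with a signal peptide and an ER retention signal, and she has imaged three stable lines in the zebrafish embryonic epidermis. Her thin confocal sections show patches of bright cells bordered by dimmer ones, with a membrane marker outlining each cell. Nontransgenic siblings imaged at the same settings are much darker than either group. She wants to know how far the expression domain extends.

A hasty outline around only the bright patches would make the domain too small. I would hesitate over dim neighbors in a plant, where an ER-targeted construct can yield free mCherry that crosses plasmodesmata and fills adjacent nuclei and cytoplasm. These are zebrafish cells, however. They have no plasmodesmata, and gap junctions cannot pass a 27 kDa protein.

I will therefore segment the cells, subtract the sibling background and include every cell clearly above the control range. I will report the dim border as weaker reporter expression and compare its extent across the lines.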